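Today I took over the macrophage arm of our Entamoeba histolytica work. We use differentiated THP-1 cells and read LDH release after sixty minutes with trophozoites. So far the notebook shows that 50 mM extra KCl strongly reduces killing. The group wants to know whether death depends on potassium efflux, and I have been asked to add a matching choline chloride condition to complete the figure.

One more bar won't answer this. Choline could block most killing at that dose, and NaCl can protect too, making a selective effect look like ordinary salt protection. I need their potencies, and I need both controls because the stronger one varies with cell type.

I'll set up six doubling doses ending at 50 mM for all three chlorides, plus potassium sulfate ending at 25 mM, and record basal potassium. Salts go in just ahead of the trophozoites. Matching wells without amoebae will supply backgrounds and flag injurious doses to omit.

With no-addition killing scaled to 100%, I'll fit B + (100 − B)/(1 + (c/IC50)^h), where c is added cation, B the floor, h the slope and IC50 the half-effect dose. I'm looking for control-to-KCl IC50 ratios reliably exceeding one, with sulfate tracking KCl. Choline may sit close to KCl in macrophages, though estimates are imprecise, so I need independent repeats and confidence intervals.

Before claiming a host mechanism, I'll also silence macrophage channels and check that potassium leaves before the cells lyse.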